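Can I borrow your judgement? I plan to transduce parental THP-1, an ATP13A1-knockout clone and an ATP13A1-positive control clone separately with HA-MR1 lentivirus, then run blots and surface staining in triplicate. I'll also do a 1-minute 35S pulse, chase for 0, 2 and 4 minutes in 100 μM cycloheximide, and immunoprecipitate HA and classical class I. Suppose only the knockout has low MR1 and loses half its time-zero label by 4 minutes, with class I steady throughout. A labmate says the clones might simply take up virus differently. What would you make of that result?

Pulse-chase analysis was developed on abundant, readily precipitated proteins. It relies on labelling stopping promptly and on recovery staying constant through the chase. A four-minute experiment makes the first requirement demanding, but cycloheximide acts rapidly and steady class I argues against general sample loss. Recovery through HA should also depend little on MR1 folding, although tag cleavage or movement into an insoluble fraction would look like destruction.

Unequal viral uptake could certainly alter the blots, surface staining and starting label. The chase, however, compares each line with its own time zero. Half as much transgene gives half as much label, with the same fraction surviving. For dose to explain the result, both ATP13A1-positive lines would have to overwhelm a disposal pathway so thoroughly that loss became invisible, while only the knockout remained below saturation. That is possible, but requires a large dose difference coinciding with genotype, for which there is no evidence here.

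The best reading is that newly made MR1 is selectively lost in the knockout, most likely by rapid degradation, with half gone in four minutes. This supports a role for ATP13A1 in early MR1 biogenesis or stabilisation. Uptake might affect the size of the steady-state deficit, but is a poor explanation for the kinetics. Re-expressing ATP13A1 would confirm the attribution to the gene.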